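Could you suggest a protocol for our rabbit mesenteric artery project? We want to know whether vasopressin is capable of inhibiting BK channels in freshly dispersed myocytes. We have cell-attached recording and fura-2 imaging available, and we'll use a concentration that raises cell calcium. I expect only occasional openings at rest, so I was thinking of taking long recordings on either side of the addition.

A before-and-after recording is the standard test, but if it comes out flat it cannot exclude inhibition. Angiotensin II, which also raises calcium, has no detectable effect on BK activity in rat renal arteriolar muscle cells until calcium is held high, when it suppresses about 90% of it. Scarce resting openings and an opposing calcium signal probably conceal the effect otherwise.

Start with vasopressin alone, and accept a clear fall relative to vehicle if you get one. Otherwise, try an ionomycin plateau. It may not carry over to your hormone and vessel, so use your fura-2 setup to check whether vasopressin still raises calcium once ionomycin is present.

Patch at room temperature in saline containing 1.8 mM calcium, using about 145 mM pipette KCl at 0 mV. Measure NPo (channels times open probability) at baseline, in 1 µM ionomycin, and then in ionomycin plus vasopressin. Substitute vehicle in some cells to track rundown. Calculate 1 − NPo(ionomycin plus vasopressin)/NPo(ionomycin), and present any loss exceeding the vehicle loss as inhibition at high calcium.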